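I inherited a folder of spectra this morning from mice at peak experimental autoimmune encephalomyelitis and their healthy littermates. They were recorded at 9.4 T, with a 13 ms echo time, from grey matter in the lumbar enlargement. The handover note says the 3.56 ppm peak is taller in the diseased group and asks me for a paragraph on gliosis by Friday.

My instinct says myo-inositol, but that comes from brain work. In this tissue glycine appears to dominate, and the peak area cannot separate them. I need both in my sequence-matched basis from the first fit, extending to 4.2 ppm to see whether myo-inositol's 4.06 ppm signal also rises. If its Cramér-Rao bounds mostly exceed about 15%, I will call its change undetermined. For now I can write "probably glycine, possibly with some myo-inositol". Before writing anything about gliosis, I must ask for astrocyte and microglial stains.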